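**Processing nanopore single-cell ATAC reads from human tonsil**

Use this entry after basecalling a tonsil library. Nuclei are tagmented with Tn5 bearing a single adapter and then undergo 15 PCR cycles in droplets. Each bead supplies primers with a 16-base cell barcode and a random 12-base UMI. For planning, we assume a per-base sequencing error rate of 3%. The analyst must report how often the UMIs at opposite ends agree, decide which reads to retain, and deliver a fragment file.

Expect roughly four fifths of dual-barcode reads to carry one UMI twice, and treat these as normal. The independent-priming estimate of 4^(−12) fails because each strand's adapters can pair. The untagged 3′ end probably then extends over the strand's own barcode and UMI. Matches can still dominate after this many cycles.

1. **Extract both tags and reverse-complement one.** Copies are only recognizable in the same orientation.
2. **Use each cell barcode to correct its partner.** Both should identify one droplet, so set aside irreconcilable pairs as possible chimeras.
3. **Make a histogram of UMI edit distances.** Copies form a large peak at zero with a shoulder of errors. Ends tagged by separate primers form a low, broad peak around 7–8.
4. **Place the cutoff in the valley, where few UMI pairs shuffled within cells qualify.** Exact agreement has probability about (1−e)^(2L). With error rate e = 0.03 and length L = 12, demanding it would recognize only 48% of true copies.
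5. **Retain the matched, unmatched and single-barcode classes.** This decision matters most, because dropping the matched class sacrifices around half the usable reads. Apply mutual UMI correction to that class alone, since only it contains two copies.
6. **Merge duplicates by cell barcode and insertion coordinates.** Later priming may add new UMIs to descendants of one fragment. Tally UMIs within duplicate groups before using them for counting.
7. **Inspect the result.** Matches should greatly exceed the shuffled rate, while the broad peak should follow the shuffled distribution. Genuine matched reads have diverse UMIs and align once, whereas an insert followed by its reverse complement is an artifact. Scarce matches call for rechecking step 1.
8. **Report this library's own proportions.** The expected split comes from just one platform, and the mechanism is deduced from read structure. Primer concentration, fragment length and cycling may all change the balance.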